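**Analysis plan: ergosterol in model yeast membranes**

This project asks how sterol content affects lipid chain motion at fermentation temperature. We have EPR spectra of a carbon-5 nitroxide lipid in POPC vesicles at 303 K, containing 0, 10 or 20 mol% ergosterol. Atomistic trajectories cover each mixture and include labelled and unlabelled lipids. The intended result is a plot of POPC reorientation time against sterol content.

The plotted times will come directly from unlabelled POPC, with order estimated separately. In simulated fluid DPPC, cholesterol orders the upper chain while barely altering its correlation time, although a nitroxide there slows about twofold. Scaling by the probe could therefore create a false slowdown, and a cone model with fixed diffusion could create a false speed-up. Evidence across laboratories is mixed, and our lipid and sterol differ, so we will test this expectation.

1. We will define unit axes from the cross product of the two C–H bonds at sn-2 carbon 5 and of the probe's two N–C bonds.
2. We will average C(t) = ⟨P2(u(0)·u(t))⟩ over molecules and time origins, confirming that it plateaus.
3. We will fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², obtaining order S and effective time wτ1 + (1 − w)τ2.
4. We will compare probe and host within each mixture, without sharing a conversion factor.
5. We will validate probe motion against EPR, adding probes until predicted line shapes converge. Host times will remain provisional until checked by NMR relaxation.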